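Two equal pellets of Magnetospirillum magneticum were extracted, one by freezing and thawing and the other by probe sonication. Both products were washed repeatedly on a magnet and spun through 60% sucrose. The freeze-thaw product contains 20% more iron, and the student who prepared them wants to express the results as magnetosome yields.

Only about 25–45% of these cells' iron may be magnetite. Broken cells lose the remainder during washing, whereas unbroken cells can carry everything through both magnet and sucrose.

Start with one unit of iron, a magnetite share f, and an unbroken fraction u. Free magnetosomes supply f(1 − u), and cells add ku, where k is their relative recovery. The reading is thus too high by the proportion ku/[f(1 − u)].

Measure u by counting stained cells before and after disruption, and allow k to range from 0 to 1. At 90% lysis, the estimated excess reaches 25–45%, enough to explain this lead. Look for cells by electron microscopy before reporting yields.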